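A detector responds to one small feature of its target, so versions lacking that feature can be plentiful and still go unreported.

Consider sequencing that captures only RNA ends bearing a single phosphate. In a Bacillus mutant missing one RNA-degrading enzyme, ends bearing a hydroxyl become visible only after the cell trims off two nucleotides. The cut is then assigned both the wrong position and the wrong chemistry.

Or consider an antibody against the DNA base hydroxymethylcytosine. For reasons still unknown, it can depend on the facing strand being modified too. Sites with an unmodified partner give almost no signal, although the base is there. These cases share a logic: silence describes the detector's reach as much as the sample.

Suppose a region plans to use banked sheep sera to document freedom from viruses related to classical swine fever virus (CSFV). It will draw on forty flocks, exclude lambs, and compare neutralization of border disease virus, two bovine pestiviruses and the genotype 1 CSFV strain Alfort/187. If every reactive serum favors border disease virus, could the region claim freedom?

That claim about a whole group would rest on one probe. Alfort/187 may overlook some antibodies as the DNA reagent overlooks some sites. Meanwhile, cross-reaction with border disease virus, like the trimmed RNA end, offers a believable substitute answer. CSFV-related infections would be undercounted and filed under a familiar disease, so the claim would be unsupported.

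A single strain is an inadequate sample of CSFV. Sheep infected with one related ovine virus typically have titers in the thousands against genotype 2, yet only in the tens against genotype 1, generally below their border disease titers. Other relatives and older infections may differ. The survey should include two genotype 2 strains, and ideally the ovine virus, in its first pass. It should compare each species' highest endpoint titer, record probable border disease only where that virus still leads fourfold, and refer CSFV leads to the veterinary authority, because these titers cannot separate swine fever from its ovine relative.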